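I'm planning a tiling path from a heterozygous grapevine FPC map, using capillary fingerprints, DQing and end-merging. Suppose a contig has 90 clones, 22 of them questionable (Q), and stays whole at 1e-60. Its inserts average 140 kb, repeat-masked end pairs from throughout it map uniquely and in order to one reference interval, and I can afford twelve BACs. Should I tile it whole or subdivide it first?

Best answer: Surviving both the DQer and a stricter rebuild is really one piece of evidence counted twice. Both judge band sharing, so two unrelated regions with enough bands in common can pass both. A Q fraction above about 20%, like yours, can be the remaining hint of such a join. Labs report mixed results with that hint, so check it against anchors before using it to rank a map.

For this contig, though, you would already have the deciding evidence. A false join would send its end sequences to different chromosomes or distant clusters, however well the bands matched. Yours run in order through one interval, and Q clones alone never justify splitting. Keep it whole and pick your tiling path as usual.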